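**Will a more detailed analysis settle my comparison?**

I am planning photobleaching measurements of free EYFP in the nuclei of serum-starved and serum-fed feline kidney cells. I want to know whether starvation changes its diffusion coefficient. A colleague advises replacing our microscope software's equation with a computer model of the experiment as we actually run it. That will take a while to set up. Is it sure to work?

Without it, your answer can mislead. In this system, a one-component, instant-bleach equation can produce a roughly 1.5-fold difference from curves that are reproducible with an identical fast coefficient and a few percent of slow protein in one condition.

So yes, make the switch. Simulation accounts for diffusion during bleaching, which that equation leaves out. Including real timing, nuclear shape and an optional slow pool lifts estimates around two- to threefold, towards the fast value from fluorescence correlation spectroscopy. How much of that comes from the pool alone is unknown.

It cannot guarantee a verdict on what the molecules are doing. Chromatin that hinders all of them can look like two populations, and summarising curves by fast coefficient and slow fraction has not been tested against other summaries.

Here is how to proceed.

1. Build the simulation around your bleach region, pulse duration and acquisition times, with separate nuclear outlines for starved and fed cells. Spend most of your care here.
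2. Fit each condition with one component. Slow pools turn up in some laboratories and not in others, even with the same cells, so let your own data decide.
3. Look at the residuals just after the bleach and late in recovery. Ask whether any pattern comes back in independent experiments.
4. Measure purified EYFP in a viscous solution. If it also fits badly, sort out the imaging or model before interpreting cells.
5. When only nuclei show a persistent pattern, try two components. Use 96% at 50 µm²/s and 4% at 1 µm²/s as initial guesses, and drop the second unless the pattern disappears.

A good one-component fit can miss a small pool, but an extra component would then be poorly constrained, so report the single coefficient. Where two are justified, compare starved and fed cells on fast coefficient and slow fraction separately.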